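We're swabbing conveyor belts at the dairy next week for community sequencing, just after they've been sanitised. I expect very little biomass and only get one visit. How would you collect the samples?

Use premoistened sponges over large areas and take plenty of blanks, because at this biomass reagent contamination can rival the real signal.

1. Ask which sanitiser is used and choose a matching neutraliser, such as thiosulphate for chlorine or peracetic acid, and lecithin with polysorbate for quaternary ammonium compounds. Use polyurethane sponges from one lot, and avoid broth-based wetting solutions, which can carry bacterial DNA.
2. Sample after the full contact time and any final rinse, with the belt locked off. Wipe about 1 m² firmly in two directions, using both sponge faces and fresh gloves each time. Take at least three separate areas per belt, recording their size and location.
3. Sample joints, edges, scrapers, rollers and undersides separately, using flocked swabs for crevices, as survivors are likeliest there.
4. Take at least three field blanks, opened and handled without touching the belt, plus unopened sponges and some rinse water. If possible, sample the belts before cleaning too, and take a drain sample last as a positive control.
5. Keep everything on ice and process that day. Massage each sponge in about 20 ml of sterile PBS, then collect the cells on a 0.2 µm filter or pellet them at around 10,000 g for 15 minutes. Freeze at −80 °C, or freeze the sponges directly if processing must wait.
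6. Extract with bead beating, include extraction blanks and elute in 30 to 50 µl. Compare samples with blanks by 16S qPCR before sequencing, and sequence the blanks too. If yields are too low, pool and concentrate replicates from the same belt.

Sequencing also detects cells the sanitiser killed, so if survivors matter, plate some of the liquid before freezing. Amplicon sequencing is a safer bet than shotgun at these yields.

Rehearse the whole process this week on a cleaned surface, through to qPCR, while you can still change the method.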